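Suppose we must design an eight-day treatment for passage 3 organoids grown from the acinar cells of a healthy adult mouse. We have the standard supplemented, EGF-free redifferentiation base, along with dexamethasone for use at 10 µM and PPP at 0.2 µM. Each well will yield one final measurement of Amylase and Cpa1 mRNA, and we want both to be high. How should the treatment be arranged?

A day 8 measurement reflects two successive intervals. During days 0 to 4, the drugs initiate redifferentiation. During days 4 to 8, their effect is negative, with dexamethasone decreasing both transcripts and PPP decreasing Amylase.

Constant dosing therefore combines an early benefit with a late penalty, and misses the strong final induction. Never dosing avoids the penalty but gives up the benefit. It follows that we should supply both drugs in the first interval and neither in the second. The argument concerns only those two compounds, so nicotinamide and the other base supplements remain.

Is this sure to work? For enzyme mRNA in such organoids, in this medium and at these doses, yes, the benefit is established, although recovery is partial and depends on suitable expansion conditions. It holds whether the penalty comes from an altered cell state or from cumulative overexposure, a question still unresolved. That assurance does not cover secretion or other doses, or make four days the ideal length.

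We therefore remove both drugs on day 4 and measure Amylase and Cpa1 on day 8.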